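Whenever you keep one phase and pour off another, your target's whereabouts decide how much you find.

In testing dried tea for alkaloid contaminants, adding water to a citrate-buffered acetonitrile extraction lowers the signal from spiked alkaloids. They are charged at that acidity, and probably stay in the water layer, which nobody analyses. A customary step can thus cost you the analyte.

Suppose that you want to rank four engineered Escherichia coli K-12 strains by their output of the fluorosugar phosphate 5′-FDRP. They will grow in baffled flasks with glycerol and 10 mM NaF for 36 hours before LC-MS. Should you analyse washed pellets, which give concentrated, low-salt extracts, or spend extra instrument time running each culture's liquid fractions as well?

The first option leaves a phase unexamined, and whatever dissolves there drops out of the total.

| Role | Tea | Culture |
|---|---|---|
| Target | Alkaloids | 5′-FDRP |
| Kept | Acetonitrile | Cells |
| Poured off | Water | Medium and wash |

Yields could read low, and the strain releasing most could wrongly rank last. You can omit the tea's water, but a culture needs its medium, so you must measure it.

In fluoride-fed Pseudomonas putida, 5′-FDRP is mostly extracellular despite its charge. Normal growth conceals membrane damage there, though export may also contribute. For E. coli this is only a suspicion, so take the second option. Correct the amounts in medium (M), wash (W) and pellet (P) for spike recovery, calculate M/(M + W + P) to locate the product, and rank strains by the total per milligram of dry cells.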